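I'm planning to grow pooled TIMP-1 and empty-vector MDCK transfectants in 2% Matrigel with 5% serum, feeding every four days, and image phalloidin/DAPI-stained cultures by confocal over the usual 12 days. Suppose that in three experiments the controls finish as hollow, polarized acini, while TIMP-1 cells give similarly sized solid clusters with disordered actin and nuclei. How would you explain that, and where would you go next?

My first thought is whether the TIMP-1 cells could simply be running late, since slower growth might leave them immature at your endpoint. But MDCK cells in Matrigel usually polarize and open a lumen within the first few days, while the clusters still contain few cells. To look solid and disordered at day 12, they would need to be about a week behind, and you would then expect clearly smaller structures. Yours would be similarly sized, and a solid cluster generally holds at least as many cells as a hollow one of the same diameter. Slow growth is therefore a poor explanation.

I also considered a quirk of transfection or selection. That would be a serious concern with single clones, but pooling averages over integration sites and your vector cells have been through the same process. It is unlikely to produce such a consistent change, and adding purified TIMP-1 to parental cells would provide independent confirmation.

I would read the result as TIMP-1 disrupting polarization and lumen formation. It could do this by inhibiting metalloproteinases needed for matrix remodelling, or by signalling through CD63 and β1 integrin to alter polarity and keep interior cells alive. The morphology cannot separate these, and filled centres alone do not prove reduced apoptosis, because MDCK cells can form lumens by apical membrane delivery with little cell death.

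Next, I would confirm TIMP-1 secretion and compare wild-type protein with a folded, non-inhibitory variant, such as one with an extra N-terminal alanine, alongside GM6001 treatment of controls. If the variant still produces solid clusters and GM6001 does not, pursue signalling with CD63 knockdown. The reverse pattern would favour protease inhibition. Staining at days 2, 4, 8 and 12 for podocalyxin, ZO-1, cleaved caspase-3 and Ki-67 would show whether polarity fails first or interior cells fail to clear.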